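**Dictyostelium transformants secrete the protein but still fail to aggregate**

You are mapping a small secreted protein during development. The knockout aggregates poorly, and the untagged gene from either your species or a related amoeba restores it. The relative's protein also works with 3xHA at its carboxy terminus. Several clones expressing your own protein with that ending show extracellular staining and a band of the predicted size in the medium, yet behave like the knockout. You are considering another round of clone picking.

**Likely cause.** The tag has inactivated your protein. Its harmlessness in the relative is no guarantee, because proteins with the same role can have differently packed ends or different surface charges. Secretion and correct size are both compatible with zero activity.

**Remedy.**

1. Stop picking clones. Several already release intact protein without benefit, and more are unlikely to help.
2. Freeze stocks of the strain carrying the relative's working fusion.
3. Build a version with one short tag and another tagged just after the signal peptide, avoiding known functional residues. Make them together, and allow for both failing.
4. Time aggregation beside wild type, knockout and untagged complement. Expand only constructs that rescue, and report any partial activity.
5. If neither works, map the relative's tagged protein, stating that it stands in for yours.
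6. Compare that map with western blots of untagged native protein in medium, matrix and cell fractions. Use markers for each compartment and a cytosolic protein to detect lysis. If the locations disagree, do not assign the stand-in's pattern to your protein.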